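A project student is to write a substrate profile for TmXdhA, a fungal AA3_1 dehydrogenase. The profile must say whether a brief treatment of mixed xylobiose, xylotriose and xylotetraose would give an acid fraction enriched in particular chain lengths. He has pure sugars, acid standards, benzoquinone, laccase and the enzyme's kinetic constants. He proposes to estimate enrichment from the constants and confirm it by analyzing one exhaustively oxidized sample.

Question 1. Will his proposal reveal the enrichment?

It will not. The kcat/KM values predict less than a twofold advantage for xylotriose and xylotetraose over xylobiose, whereas their advantage in a mixture is severalfold. Timing each sugar separately would not repair the prediction, because no rival substrate would be present. His confirmation also fails: after exhaustive oxidation, the acids simply mirror the starting sugars. He has to look inside the mixed reaction while it is still under way.

Question 2. What experiment should he do?

He should prepare an equimolar mixture and three single-sugar reactions, each in triplicate. Every tube holds 250 µL of 10 mM ammonium acetate at pH 5.5, with 0.2 mM benzoquinone and 5 mM of each sugar included. A single sugar receives 1.25 mU dehydrogenase and 3.75 mU laccase, which recycles the benzoquinone. The mixture receives triple both amounts.

He then incubates at 30 °C and 400 rpm and takes samples at 1, 3, 7 and 24 hours. He separates all sugars and acids by hydrophilic interaction chromatography and quantifies them with a calibrated evaporative light scattering detector. Ratios of mass spectrometry peaks would make conversion look too high. Finally, he plots each sugar's loss and each acid's formation, and compares chain lengths at times when the mixture is only partly converted.

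Question 3. What may he conclude if the longer chains lead by more than predicted?

He may state the preference for these linear sugars, with this enzyme, under these conditions. Its mechanism remains open. Product inhibition has been proposed without being tested, and normal competition masked by imprecise constants and nearly saturated individual reactions is also possible. Neither would alter the measured composition. For the profile, he should divide each acid's concentration by the total acid in the early mixture samples, and report those shares with the conversion reached.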